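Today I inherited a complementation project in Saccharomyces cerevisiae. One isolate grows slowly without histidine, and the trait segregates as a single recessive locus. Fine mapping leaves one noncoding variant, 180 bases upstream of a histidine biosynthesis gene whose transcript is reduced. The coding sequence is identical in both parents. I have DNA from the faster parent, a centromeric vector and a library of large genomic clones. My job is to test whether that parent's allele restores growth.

A causal variant outside the coding region makes me pause over insert size. In a worm, a variant kilobases from its gene would suggest distant regulation, and other essential elements could be invisible to mapping because both parents share them. There I would start with overlapping clones covering tens of kilobases on each side.

But this is budding yeast. Its activating sequences generally work within several hundred bases of a promoter, and this variant sits in ordinary promoter territory. A large clone would mostly add unrelated genes, so the standard small insert is right.

I will clone the gene with its whole upstream intergenic region and a few hundred bases downstream into the centromeric vector. I will build the matching construct from the slow parent, then transform that parent with each plasmid and with empty vector. I will measure growth without histidine in at least three transformants apiece. Better growth with the faster parent's allele than with the matching construct would support the variant as the cause.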